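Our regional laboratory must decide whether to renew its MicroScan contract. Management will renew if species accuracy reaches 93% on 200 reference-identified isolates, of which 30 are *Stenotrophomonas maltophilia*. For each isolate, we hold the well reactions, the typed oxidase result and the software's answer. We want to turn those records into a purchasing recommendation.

The usual approach is to count matches and trust the oxidase entries because *Pseudomonas aeruginosa* and *Escherichia coli* controls passed. Those controls do not reveal how a product reads borderline species, so reagent effects can be charged to the panel.

Consider how an answer arises. The wells and the oxidase entry together form a biotype code, which determines the name. Some products read *S. maltophilia* as positive. The code then changes, and another non-fermenter can be reported from entirely correct wells.

Let s be this species' share of N isolates, and m the fraction of it misnamed through oxidase. There are N × s × m such errors, so:

Accuracy loss = s × m.

Here s is 0.15. If m were 0.2, the loss would be three points, enough to turn 95% into a failing 92%. Evidence on m is slight, and the following procedure is unvalidated, so measure it locally.

1. Repetition cannot expose a product's own bias, so obtain another manufacturer's product.
2. Only some strains may disagree, so test both products on the controls and preferably ten or more independent, confirmed *S. maltophilia*. Use the same overnight blood agar cultures and the prescribed reading times. Everything else depends on this comparison.
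3. Favor the product that reads the species negative while detecting positive controls. Store a discordant strain for later lots.
4. Before retesting, make that product the deciding one. Entries inferred from reference names would inflate accuracy.
5. If the original product gives unexpected positives, recheck all its positives blind and record both readings. Keep those both products confirm, because genuine positives occur.
6. For misnamed non-fermenters, recalculate with the second reading before repeating panels. Since the wells stay fixed, recovering the correct species at 85% probability or more points to oxidase.
7. Present products, lots and both accuracy figures, separating oxidase-driven errors from panel errors.

Recommend renewal if accuracy reaches 93% with the verified product, provided the laboratory will use that product routinely.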